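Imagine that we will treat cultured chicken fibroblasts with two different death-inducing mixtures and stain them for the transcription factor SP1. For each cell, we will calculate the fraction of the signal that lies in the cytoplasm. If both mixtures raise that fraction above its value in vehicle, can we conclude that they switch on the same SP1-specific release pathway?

Start with what the microscope records. For background-corrected, integrated cytoplasmic and nuclear signals C and N, the cytoplasmic fraction is f = C/(C + N). Movement is Δ = f(treated) − f(vehicle).

Now consider SP1 alongside a nuclear paralog, P. Three processes predict the following outcomes.

- Selective release gives Δ(SP1) > 0 and Δ(P) ≈ 0.
- Regulated export of both gives Δ(SP1) > 0 and Δ(P) > 0.
- General leakage or transport failure also makes both positive.

Since Δ(SP1) is positive throughout, it cannot identify the process. Measuring Δ(P) separates the first case from the others. Separating the last two takes an inert nuclear reporter, whose retention favors shared regulation and whose escape favors a general failure.

Nothing in this reasoning carries Δ(P) from one mixture to another. Selectivity can vary between death settings in cultured mammalian cells, which is reason to check it in chicken cells.

So choose a paralog such as SP3, confirm that it rests in the nucleus, and measure both proteins under vehicle and each mixture. Match cells, labeling and times, sampling before rupture. Call release selective only where SP1 alone shifts, and probe those conditions with single ingredients and inhibitors to find the pathway.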